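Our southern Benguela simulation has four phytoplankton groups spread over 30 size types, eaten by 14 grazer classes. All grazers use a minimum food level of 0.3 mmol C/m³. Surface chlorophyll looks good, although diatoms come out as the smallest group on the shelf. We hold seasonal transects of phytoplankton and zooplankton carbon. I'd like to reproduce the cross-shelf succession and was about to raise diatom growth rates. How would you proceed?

Leave growth rates alone until you have tested that common minimum food level. It probably shelters the small cells that already win the competition for nutrients, and this can leave diatoms last even in strong upwelling. Moving the common value up or down is unlikely to rescue them.

1. Give each grazer its own threshold, T = a·V^0.27 mmol C/m³, using its volume V in µm³ and a = 0.012. This is the change that matters most, since small grazers now keep feeding at food levels where large ones stop.
2. Sum its prey, weighted by size preference, into F, and take X = max(F − T, 0).
3. Set specific ingestion to gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation k and Λ = 1 m³/mmol C. Apportion this among the prey.
4. Also run a = 0.025, which favors larger plankton, and retain your present run as the control.
5. Choose using your transects' group biomass, seasonal succession and zooplankton-to-phytoplankton carbon ratio.

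The scaling awaits experimental confirmation, and your very largest diatoms may still die out.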